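Pin down an uncertain part of a model, and its error moves into whatever remains adjustable. Today's reading gave me two examples.

Models of microbial communities fitted to proportions pretend that the total population never changes. When it fluctuates strongly, the inferred growth rates can bear no relation to those from absolute counts, perhaps because they take up the missing fluctuation.

A step in a polymer film flattens faster when the film slides on its support. Set sliding to zero, and the fit credits that speed to a viscosity severalfold too low, while matching the profile nicely. The cure is a companion film on bare silicon, which gives viscosity independently.

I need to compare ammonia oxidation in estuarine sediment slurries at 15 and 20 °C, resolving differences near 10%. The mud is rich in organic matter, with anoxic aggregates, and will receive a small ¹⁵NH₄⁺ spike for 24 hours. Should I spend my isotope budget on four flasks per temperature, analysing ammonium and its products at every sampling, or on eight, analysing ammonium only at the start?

The eight-flask design pins down ammonium's enrichment, leaving the rate to take any error. Enrichment corresponds to the supposedly steady population, and mineralisation to the ignored sliding. Unlabelled ammonium would depress both rates, and I suspect more so in warm mud, hiding stimulation or suggesting inhibition.

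A 10–15% difference based on initial enrichment wouldn't establish a change, even with eight matching straight lines. In lake water, parallel ¹⁵NO₂⁻ bottles offer an independent estimate, like the companion film, but my aggregates may consume nitrite and invalidate that calculation. I'll take four flasks, measure ammonium's ¹⁵N fraction at 0, 8, 16 and 24 hours, and compare rates calculated from each flask's time average, counting ¹⁵N in N₂ and N₂O among the products because the aggregates may consume labelled nitrite and nitrate here too.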